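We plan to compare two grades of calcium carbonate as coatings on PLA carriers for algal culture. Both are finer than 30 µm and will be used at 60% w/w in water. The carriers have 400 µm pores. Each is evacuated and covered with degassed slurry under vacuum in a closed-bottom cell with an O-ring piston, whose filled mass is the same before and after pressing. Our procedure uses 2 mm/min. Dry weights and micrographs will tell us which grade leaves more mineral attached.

Slow pressing is a concern when a mould lets water escape, because concentrated slurry probably thickens before it reaches the pores. This cell is sealed and loses no mass during the stroke, so that drainage is absent. We will keep the established 2 mm/min and analyse the work as an ordinary comparison of two powders.

1. We will dry and weigh the carriers, measure their pore widths, and assign them randomly to the two grades. Several independently mixed batches of each slurry will provide replication.
2. We will compress a spare to choose a force below yield, and report nominal pressure as force divided by bore area.
3. Every carrier will receive the same volume of freshly stirred slurry and be pressed to that force. The grades will alternate, and the cell will be weighed as usual to confirm that its seal holds.
4. We will open the cell and let the contents dry with the powder still surrounding the struts. Both groups will then be heated for the same time, slightly above the melting peak measured by calorimetry.
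5. Cooled carriers will be sonicated in water for 30 minutes and dried to constant weight.
6. Coating fraction will be the gain in mass divided by final mass. Thickness will be estimated as half the decrease in pore width.
7. We will section carriers from every batch and estimate central and peripheral coverage, applying one thresholding rule to all electron micrographs.
8. We will report the difference in mean coating fraction with a 95% confidence interval, treating the slurry batch as the independent unit.

We will prefer the grade that leaves more mineral, provided that the interior is coated and the pores remain open. If the interval includes zero, we will report that the comparison has not established a difference.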